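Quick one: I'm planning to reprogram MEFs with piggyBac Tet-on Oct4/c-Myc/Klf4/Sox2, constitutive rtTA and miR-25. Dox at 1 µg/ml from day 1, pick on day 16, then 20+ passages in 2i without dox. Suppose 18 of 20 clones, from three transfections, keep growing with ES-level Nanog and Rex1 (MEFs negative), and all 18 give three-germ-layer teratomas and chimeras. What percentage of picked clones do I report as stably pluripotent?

The main thing to check is what your clones carry that the reference ES cells and MEFs don't, namely the integrated cassettes. Tet-on promoters can leak, and neither comparison would cancel that, so residual factor expression could in principle be propping up the clones. However, Nanog and Rex1 aren't in your construct, so their signal comes from the endogenous genes. Leak strong enough to sustain otherwise unstable cells for 20 passages would also tend to obstruct differentiation, yet all 18 make three germ layers and contribute to chimeras. It is unlikely to change your count. The constitutive miR-25 does stay on, so you can claim dox independence, but not transgene-free cells.

The medium also differs, since the clones are in 2i and the MEFs presumably are not. 2i raises Nanog and Rex1 and can push partially reprogrammed cells to completion, so some clones may have finished reprogramming after picking. That would matter if you claimed they were pluripotent on day 16. It doesn't affect a claim about the established lines, and medium effects on two markers cannot explain chimeras.

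Finally, picked colonies are probably the better-looking ones. That would badly inflate an estimate for all colonies or starting MEFs, but your denominator is explicitly picked clones, and it properly keeps the two failures.

Report 90% (18 of 20 picked clones, from three transfections), with an exact 95% confidence interval of roughly 68–99%. You could write: "Of 20 clones picked on day 16, 18 (90%) self-renewed for at least 20 passages in 2i without doxycycline, expressed Nanog and Rex1 at ES-cell levels, and formed three-germ-layer teratomas and chimeras."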